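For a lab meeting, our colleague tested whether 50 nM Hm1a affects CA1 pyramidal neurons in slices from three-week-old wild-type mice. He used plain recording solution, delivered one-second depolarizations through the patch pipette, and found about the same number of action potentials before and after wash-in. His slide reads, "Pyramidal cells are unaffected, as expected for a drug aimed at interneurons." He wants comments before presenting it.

Counting spikes during long steps is customary, but it can miss this drug, probably because somatic current bypasses dendritic amplification of synaptic input. He should stimulate the Schaffer collaterals, adjusting the intensity until ten shocks at 1 Hz evoke four to six spikes. He should then add Hm1a, keep that intensity fixed, and compare the change in spike probability with vehicle controls. Near threshold, a few millivolts turn failures into spikes. He should expect probability to rise in wild-type pyramidal cells as well as oriens interneurons, even with inhibition intact.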